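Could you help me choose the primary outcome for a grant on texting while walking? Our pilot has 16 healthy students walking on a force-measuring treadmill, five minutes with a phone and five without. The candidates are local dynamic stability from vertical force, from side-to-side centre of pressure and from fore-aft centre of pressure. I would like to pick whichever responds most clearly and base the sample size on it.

Most people would first fit all three divergence curves over one stride and rank the effect sizes. That ranking would partly reflect what the window happened to catch. Vertical force completes its fast climb in roughly 0.5–0.75 stride, whereas side-to-side centre of pressure needs 1.5–2 strides and fore-aft needs longer again. Scaling the window to each waveform's period also fails, because the fore-aft trace repeats every step yet flattens last.

Settle the slopes before calculating power.

1. Cut every trial to 150 unfiltered strides and spline-resample to 200 points per stride.
2. Delay-embed each signal using its own first mutual information minimum. Confirm the dimension, usually five, with false nearest neighbours.
3. Match every point to its closest neighbour in another cycle. Average the natural log of their distance t strides later to obtain y(t), continuing until the plot levels out.
4. Calculate the height R = max(y) − y(0). Regress y on t from its first crossing of y(0) + 0.1R to its first crossing of y(0) + 0.9R. This is the key step, since each exponent, in units per stride, now describes a corresponding part of its curve.
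5. Draw the lines over the curves. Where a long, gradual climb makes up most of the height, this rule is unsuitable.
6. Estimate the phone effect for each signal, testing walking speed as a covariate because it can hide condition effects.
7. Use the standard deviation of the paired differences and the smallest worthwhile change to calculate sample size. Repeat with slightly different thresholds and curve lengths, and distrust any winner that changes with them.

The timings rest on limited visual observation, and fitting by height has not been proved more reliable than fixed windows. Keep conventional step or stride slopes as secondary outcomes so reviewers can compare them with the literature.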